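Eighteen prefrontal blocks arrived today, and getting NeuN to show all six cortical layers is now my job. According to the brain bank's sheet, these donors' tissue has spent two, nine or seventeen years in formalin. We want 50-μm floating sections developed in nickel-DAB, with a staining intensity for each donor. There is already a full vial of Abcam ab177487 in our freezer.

That vial is tempting, but the nine- and seventeen-year blocks argue against it. This rabbit monoclonal copes with a year of fixation and tends to fail by five. Mouse ab104224, also from Abcam, can label every layer out to twenty years. Both are monoclonals, so what counts is the individual antibody's record in old cortex.

My first run will be ab104224 on a two-year and a seventeen-year block. Findings elsewhere are mixed, and I want to see it work here. I'll heat sections in citrate-Tween, pH 6.0, for 20 minutes in boiling water, cool, quench, permeabilize and block them, then give them 18 hours in 1:5,000 primary at room temperature. After biotinylated secondary and avidin-biotin complex, I'll settle on one development time near ten minutes.

I still expect paler neurons in the oldest group. With the camera settings locked, I'll regress donor means on fixation years. Dividing by Nissl won't rescue them, since it also fades. Any later markers need their own regressions, because Iba1 drops and GFAP may go up.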